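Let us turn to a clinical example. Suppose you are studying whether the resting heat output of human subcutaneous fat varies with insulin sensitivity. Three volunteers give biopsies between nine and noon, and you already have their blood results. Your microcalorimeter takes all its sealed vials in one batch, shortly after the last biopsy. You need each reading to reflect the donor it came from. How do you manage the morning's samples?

Most of you would fetch ice, hoping to slow deterioration. In mouse fat, that habit backfires. Chilled brown and inguinal explants give less basal heat afterward, and brown fat can lose about half even in a mitochondrial preservation buffer. Brief rewarming does not repair this, and the mechanism is unsettled. Yet mouse explants kept fed at body temperature stay close to fresh output for six hours.

So your candidate procedure is immediate immersion at 37 °C in high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin. I say candidate because the mouse evidence is slim, and human tissue needs its own validation.

Arrange an early biopsy and a comparable one just before loading, ideally from the same donor, and repeat this across donors. Run them together at equal fill volumes, subtract blanks, and divide held basal heat per gram by fresh. The confidence interval tells you how much loss remains plausible.

Could you just show that isoproterenol works instead? No, because tissue can reach full stimulated output with a depressed baseline.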